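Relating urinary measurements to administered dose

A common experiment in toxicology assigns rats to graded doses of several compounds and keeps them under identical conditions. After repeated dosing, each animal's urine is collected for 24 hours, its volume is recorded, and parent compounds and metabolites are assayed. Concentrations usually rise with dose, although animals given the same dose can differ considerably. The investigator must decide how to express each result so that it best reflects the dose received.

Amount excreted, the product of concentration and volume, looks like the cleaner measure, yet it can track dose less well for most analytes. The design probably leaves little dilution to remove. Multiplication introduces collection error while leaving differences in absorption, metabolism and recovery untouched. Polar metabolites are the likeliest to benefit, but even their R² may rise by only hundredths, or fall. A mediocre fit is therefore poor evidence of dilution.

Because these expectations have a narrow evidence base, examine each analyte separately. First establish whether volume changes with dose, which would make conversion alter the signal. Next, centre the logarithms of detected concentrations and their volumes on the dose-group means, giving c and v. Log amount has residual variance Var(c) + Var(v) + 2Cov(c,v), which is smaller than Var(c) only when the slope of c on v is below −0.5.

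Compare both dose fits in the same animals, bootstrapping within groups, and retain concentration unless amount is clearly superior. Inspect rank correlation and adjacent groups for flattening. Mass balance requires amounts whichever measure fits better.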